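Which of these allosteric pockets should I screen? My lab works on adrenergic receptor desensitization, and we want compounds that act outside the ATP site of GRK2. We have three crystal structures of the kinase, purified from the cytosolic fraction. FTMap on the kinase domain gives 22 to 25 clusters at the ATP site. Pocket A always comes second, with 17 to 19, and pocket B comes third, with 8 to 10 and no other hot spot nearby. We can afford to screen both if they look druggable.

Screen A and set B aside. The ordinary criterion of at least 16 probe clusters applies to your protein.

That criterion becomes misleading when the mapped structure is a GPCR's seven-helix domain. Allosteric pockets within the bundle or on its intracellular face can bind potent ligands despite much lower counts, so they are shortlisted by rank. Although GRK2 acts on GPCRs, you mapped a kinase purified from the cytosol. It is the kind of soluble protein for which the criterion was developed, and third place gives B no special claim.

Here is how to finish the assessment.

1. Prepare the three kinase domains consistently, removing ligands and waters and repairing incomplete side chains. Missing atoms can create cavities that the real protein lacks.
2. Repeat FTMap on any model you changed, and record the count of the strongest hot spot in each pocket.
3. Superimpose a nucleotide-bound or inhibitor-bound structure. Confirm that A is separate from the ATP site, since an extension of that site would probably yield competitive inhibitors.
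4. Apply the threshold of 16. On your present numbers, A passes in every structure, while B falls well short in all three.
5. Examine the surroundings of A. A drug-sized molecule needs room and usually gains affinity from secondary hot spots near the main one. B has no such neighbors, which further weakens its case.
6. Center the docking box on A's main hot spot, make it large enough to include its neighbors, and test the best compounds for binding and kinase inhibition.

Mapping indicates that A could bind a ligand well, but it cannot tell you whether occupying A changes activity. Measure inhibition at several ATP concentrations to check the mechanism. I would revisit B only if a new conformation or an experimental fragment hit gave you a reason.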